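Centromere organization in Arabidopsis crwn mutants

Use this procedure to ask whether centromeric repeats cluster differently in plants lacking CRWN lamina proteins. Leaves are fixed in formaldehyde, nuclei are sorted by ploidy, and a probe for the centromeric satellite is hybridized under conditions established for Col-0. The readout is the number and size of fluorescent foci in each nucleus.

A quick count could mistake undetected centromeres for clustered ones, because fixation suited to wild type may suppress even satellite signals in a mutant.

1. Fix both genotypes in 0.1%, 0.3% and 1% formaldehyde, matching time and temperature. Support for 0.1% comes from one Marchantia repeat, so Arabidopsis needs its own test.
2. Record the proportion of intact nuclei labelled, however diffusely, to expose selective losses.
3. Count foci at one shared concentration that preserves nuclear outlines and the Col-0 pattern with high, matching detection, since unequal detection biases the comparison.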